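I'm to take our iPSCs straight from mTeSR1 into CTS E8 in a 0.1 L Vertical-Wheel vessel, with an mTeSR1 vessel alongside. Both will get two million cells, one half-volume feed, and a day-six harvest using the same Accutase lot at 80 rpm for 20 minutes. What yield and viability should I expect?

Enzyme variability would be the usual worry, but one lot serves both vessels. What bothers me is that both numbers come after a step that weaker material may not survive, and measuring only the remainder conceals damage. Mitochondrial preparations from parkin-deficient flies look misleadingly normal, probably because the worst organelles get discarded. My equivalent would be cells that lyse under the wheel, making growth look poor and the harvest look harmless.

So I expect nearly full recovery from mTeSR1, but could lose up to about 70% from CTS E8 with viability still in the eighties. Our line may differ, so I need the starting number. I'll pull 3 mL from each mixed vessel, pellet it, digest gently in 1 mL Accutase for 20 minutes at 37°C, and report each harvest against the scaled count. If the same enzyme time yields far more without stirring, I'll investigate medium-dependent shear sensitivity before touching digestion time.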